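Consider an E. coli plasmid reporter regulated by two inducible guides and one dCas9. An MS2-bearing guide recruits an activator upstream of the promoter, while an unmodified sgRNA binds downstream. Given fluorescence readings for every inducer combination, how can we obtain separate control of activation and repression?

Write output as basal expression × fold activation × fraction escaping repression. Deleting the repression site sets the last factor to one, so inducing the repressing guide should then change nothing. Yet a plain sgRNA still strongly lowers output, so it must alter another factor: activation. Giving both guides the same MS2 scaffold removes this dependence, and downstream binding still represses despite recruiting the activator. Since labs' results differ, compare activation with and without the site, with the repressing guide induced and uninduced. Adopt matched scaffolds, confirming that only induction and site together substantially lower output.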